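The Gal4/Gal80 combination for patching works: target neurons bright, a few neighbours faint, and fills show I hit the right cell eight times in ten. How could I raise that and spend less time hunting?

Eight in ten is respectable, and my bet is that the misses are the faint neighbours, which can look bright when they lie nearer the surface. Check your wrong fills for GFP. If they are positive, you have an identification problem, and if they are negative, the pipette is catching an unlabelled soma on the way in.

I'd make these changes in order:

1. Fix the illumination and exposure so that targets are unsaturated and neighbours barely show. Choose cells by position and neurite direction as well, using a map made from your correct fills.
2. Find the cluster before desheathing, with the brain always in the same orientation, and clear overlying somata with a cleaning pipette.
3. Mark the target on the live infrared image and recheck fluorescence just before sealing, since positive pressure moves cells. Seeing green enter the tip under gentle suction is good confirmation.
4. Add 20 to 50 µM Alexa Fluor 568 to the internal, so you can check the neurite within minutes and abandon wrong cells early.

If neighbours remain confusing, a second Gal80 copy should dim them further. A Gal80 line from another gene they express may also suppress better, but check that your targets stay bright. A split-Gal4 is the fallback, but I'd only switch if a good line already exists.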